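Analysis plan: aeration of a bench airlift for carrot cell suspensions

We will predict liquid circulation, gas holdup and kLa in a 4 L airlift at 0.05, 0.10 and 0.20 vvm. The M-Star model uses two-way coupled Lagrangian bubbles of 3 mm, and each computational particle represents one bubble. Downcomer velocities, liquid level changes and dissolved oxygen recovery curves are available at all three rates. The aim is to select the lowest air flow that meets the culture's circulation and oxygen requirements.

Simulated circulation in a gas-driven vessel can be much too weak when bubbles are grouped into parcels. A parcel of N bubbles exerts N^n times one bubble's force, and M-Star's third-law coupling exponent, n, has defaulted to 0.5. Parcels of 50 then lose roughly half the velocity with little change in kLa. Setting n to 1 corrects this at pilot scale, although it can be unstable in industrial vessels.

Here each particle is one bubble. With N = 1, the multiplier is one for any exponent, so the liquid already receives the full force. We will keep the default and carry out the standard analysis.

1. We will enter the vessel geometry, fill height and medium properties, and confirm that the injected gas volume matches each intended flow.

2. At the highest flow, we will check sensitivity to grid spacing and time step, and confirm that the free surface and local gas fractions remain physical.

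3. Each case will run until velocity and holdup stop drifting. We will discard the start-up period and extend the averaging window until successive blocks give consistent means.

4. We will extract downcomer velocity at the measurement position, calculate holdup as gas volume divided by total aerated volume, and obtain kLa from the bubbles' transfer coefficients and surface areas per unit liquid volume.

5. Experimental kLa will be the negative slope of ln(C* − C) against time, where C is dissolved oxygen and C* is its saturation value. We will account for probe lag where it is appreciable.

6. Velocity, holdup and kLa will each be compared with their measurements. Any disagreement will prompt a review of bubble size, drag, the mass transfer model and resolution.

7. We will recommend the lowest air flow that satisfies both requirements after allowing for measurement and averaging uncertainty.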